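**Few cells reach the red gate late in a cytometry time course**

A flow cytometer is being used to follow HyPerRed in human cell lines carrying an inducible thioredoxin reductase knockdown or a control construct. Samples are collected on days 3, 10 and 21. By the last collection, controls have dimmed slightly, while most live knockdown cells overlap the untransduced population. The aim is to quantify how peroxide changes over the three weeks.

Most operators would raise the detector gain or gate on the remaining bright cells. More gain also amplifies autofluorescence, and the gate may select the least affected cells. Neither addresses the possibility that long-term redox disruption has disabled the reporter, leaving cells dark even when peroxide is plentiful.

Split a sample from every line on every collection day. Run one half untreated and the other after a peroxide pulse known to brighten early control cultures. Include untransduced cells to locate background. Accept a day for comparison only if every line sits above background and shifts upward after the pulse. Give the dark fraction for each line and label it unmeasurable. Dividing by a second fluorophore cannot recover a signal that has reached background.

On day 21, fix parallel cultures and measure 4-hydroxynonenal staining in a separate channel. This reports lipid damage independently of HyPerRed, although it gives no peroxide concentration.

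This failure is only thinly documented, and transgene silencing can also darken cultures. Do not use the dark fraction as a stress score.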